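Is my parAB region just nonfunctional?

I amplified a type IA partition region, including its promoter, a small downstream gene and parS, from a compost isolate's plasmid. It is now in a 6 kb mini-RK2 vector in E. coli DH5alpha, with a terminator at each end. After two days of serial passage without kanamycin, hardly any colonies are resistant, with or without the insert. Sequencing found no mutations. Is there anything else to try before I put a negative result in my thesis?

Yes. Flank the region with lac operators and add lacIq to the same plasmid.

Your present construct can give a false negative because ParB moves outward from parS and can shut down nearby replication or resistance genes. Your terminators stop transcription, but they do not stop ParB. Extra spacer DNA is a gamble, since spreading can cover several kilobases. Tightly bound LacI can act as a physical roadblock.

Build the insert with a symmetric, high-affinity operator first, followed by a cloning site, the full operon with its promoter and that small gene, parS, another cloning site and a second operator. Leave the origin, replication genes, kanamycin marker and any reporter beyond those boundaries.

**Do not skip lacIq.** If you add operators and depend on host LacI, a working cassette may still look like empty vector. With the repressor overproduced, it may keep the plasmid in most cells.

Use medium without IPTG or other lac inducers. Should you later drive the operon from an IPTG-inducible promoter, titrate the dose, because strong induction may open the roadblocks.

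Your empty vector already seems unstable, but recheck after rebuilding. Some mini-RK2 derivatives are barely lost at all. A weakened trfA promoter repressed by RK2 KorA and KorB, without IncC, can restore a useful loss rate.

For the assay, use four plasmids: empty and cassette-bearing, each with and without lacIq. Passage three independent cultures of each without kanamycin, and spread samples on nonselective agar at generations 0, 20 and 40. Retention is the number of plasmid-bearing colonies over the total. A xylE reporter makes scoring faster, provided you validate it by replica plating. Also measure copy number by qPCR to look for impaired replication.

If the cassette helps only when lacIq is present, spreading was probably masking its activity. Word that cautiously in your thesis. This design has not been widely tested, retention does not measure spreading directly, and another host would need its own controls.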